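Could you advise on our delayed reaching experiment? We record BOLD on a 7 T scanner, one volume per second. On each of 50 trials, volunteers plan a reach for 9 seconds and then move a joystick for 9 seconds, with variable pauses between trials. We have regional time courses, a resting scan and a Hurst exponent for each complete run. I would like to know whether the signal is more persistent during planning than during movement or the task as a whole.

Compare planning with movement, and drop the complete run as a baseline. You will have to join short excerpts, which generally lifts the exponent towards that of similarly cut rest. Both phases could therefore exceed the complete run through processing alone.

For each region, take nine volumes from every planning cue and join them chronologically, giving 450 points. Repeat for movement. Make a resting reference from fifty shuffled nine-volume pieces.

Then apply detrended fluctuation analysis. Demean and cumulatively sum each series, remove quadratic trends in windows of size s, and compute the root-mean-square residual F(s). Average F(s) across sessions. The exponent H is the slope of log F against log s, over small scales that are straight in all three conditions.

Contrast the conditions within each region, since a brain average could bury a motor effect. Check that shuffling single volumes gives about 0.5.

Your timing may change the rise, so measure it against your uncut runs. Report H as a relative index of short-scale structure, because nine seconds cannot demonstrate long-range memory.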